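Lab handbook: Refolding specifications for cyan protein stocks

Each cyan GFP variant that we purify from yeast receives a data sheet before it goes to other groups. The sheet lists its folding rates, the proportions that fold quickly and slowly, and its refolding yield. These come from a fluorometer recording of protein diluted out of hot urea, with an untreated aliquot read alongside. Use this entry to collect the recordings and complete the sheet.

Treating the whole rise as folding can inflate the yield and lower each folding fraction by 10–20% of its value. Even without deliberate reduction, a stock may contain immature molecules that refold and then slowly make their chromophore.

1. Heat an aliquot at 95 °C for 10 minutes in 8 M urea with 1 mM DTT. Mature chromophores survive this, so they report folding directly.

2. Heat another with 5 mM dithionite added. This reduces the chromophore, so recovery reports reoxidation. Do this for every variant, since rates span roughly 0.01–0.1 min⁻¹.

3. Dilute both 100-fold into aerated, dithionite-free buffer at 25 °C. Use the untreated aliquot to correct for bleaching.

4. Read every 25 seconds or faster at first to capture rapid folding. Continue for about five maturation half-times, nearly six hours at 0.01 min⁻¹, to define the tail.

5. Fit the reduced sample to F = A[1 − exp(−kmat·t)] for an independent maturation rate.

6. Fit the other sample to a sum of three such terms, with amplitudes A1 to A3 and rates k1 to k3, fastest first. Let k3 float so that the comparison is a real test. Drop an unsupported third term. If kmat lies near k2, fix k3 at kmat and mark the amplitudes as uncertain.

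7. Compare the freely fitted k3 with kmat. Agreement within uncertainty supports a separate route from unfolded immature protein, through folded dark protein, to fluorescent protein. Disagreement calls for checks on aggregation and trapped intermediates.

8. After a match, enter A1/(A1 + A2) and A2/(A1 + A2) as folding fractions, and A3/(A1 + A2 + A3) as maturation. Say whether the yield includes A3, because those molecules were originally dark.

The immature population remains an inference. Intact mass spectrometry may support it by showing species 2 or 20 Da heavier.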